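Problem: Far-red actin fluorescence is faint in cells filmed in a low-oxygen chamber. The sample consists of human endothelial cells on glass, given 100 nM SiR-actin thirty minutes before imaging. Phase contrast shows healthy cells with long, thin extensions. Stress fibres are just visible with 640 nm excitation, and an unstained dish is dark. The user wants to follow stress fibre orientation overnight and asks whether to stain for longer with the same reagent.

Remedy: Yes, extend the incubation. Weak SiR-actin staining calls for a different probe when the specimen is the Asgard archaeon Lokiarchaeum, whose divergent actin is labelled by original FastAct but hardly at all by SiR-actin or FastAct_X. These cells are human, and low oxygen does not change the kind of actin they contain. SiR-actin is an established label for their stress fibres, and thirty minutes is simply short at this concentration.

1. Leave the cells in 100 nM probe in their usual medium for several hours, following the supplier's guidance for low concentrations.
2. Check that the filters suit a far-red dye, and image again with the same settings.
3. If the signal remains weak, consider dye efflux. Try the supplier's recommended verapamil treatment in a spare dish, and confirm that the cells tolerate it.
4. Keep the probe at or below 100 nM overnight and use gentle illumination.
5. Compare cell shape and movement with the unstained dish, as for any live actin stain.

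Start the recording once the fibres are clear enough to trace.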